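An RNA spectroscopist might reasonably expect that if a fragment misfolds, anything cut from it will too. In fact, further trimming can restore the native structure, probably by removing stray halves of helices that were mispairing. In general, a failed piece may contain a working one.

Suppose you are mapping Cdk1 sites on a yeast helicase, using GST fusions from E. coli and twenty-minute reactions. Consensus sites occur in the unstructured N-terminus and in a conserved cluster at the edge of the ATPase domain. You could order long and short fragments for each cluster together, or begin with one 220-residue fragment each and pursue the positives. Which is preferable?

A cut ATPase domain, like a cut helix, may fold wrongly, hiding sites and making the N-terminus seem the sole target. Bacterial kinesin fragments can miss labeling that a shorter piece shows clearly. Suspect the same of the helicase, and order both lengths to find out.

1. Nest about 120 residues around the conserved cluster, cutting in loops.
2. Assay the longer version too, since Cdk1 may need a distant cyclin docking motif.
3. Leave negatives unresolved until short, soluble versions also fail.
4. Confirm positive sites, and look for them in native protein.
5. Mutate conserved sites from every positive region, without ranking them by band intensity.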